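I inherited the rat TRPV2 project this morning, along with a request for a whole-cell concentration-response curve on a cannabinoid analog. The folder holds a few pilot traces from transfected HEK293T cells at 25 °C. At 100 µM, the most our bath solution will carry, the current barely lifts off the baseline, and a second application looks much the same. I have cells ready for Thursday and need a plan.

My first thought is to sensitize the channels and carry on at 25 °C. But that only buys amplitude. The current could still be climbing minutes later, and I would be fitting arbitrary points on a slope. I need warmth during dosing as well.

I will go calcium-free, hold at −70 mV, and run one drug-free ramp to about 60 °C at 5 °C/s, watching for the sharp inward current near 55 °C. Then the perfusate goes to 42 °C and stays there. Once the baseline is quiet, I will follow voltage ramps through 10, 30, 60 and 100 µM, switching only when the trace is flat.

After subtracting that warm baseline, I will fit Hill curves separately at −100 and +100 mV. Any EC50 will be an apparent one, and I will withhold it if the top is still steep.

I need a coverslip per cell, plus heated vehicle and untransfected controls. Nobody has established that 42 °C is optimal, so my first cells must show that this analog really settles.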